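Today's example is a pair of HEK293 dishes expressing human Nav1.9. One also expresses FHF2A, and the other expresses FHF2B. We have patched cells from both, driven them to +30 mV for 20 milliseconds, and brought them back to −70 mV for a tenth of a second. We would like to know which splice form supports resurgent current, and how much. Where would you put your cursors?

You may be drawn to the broad current that swells for tens of milliseconds and never falls. But you get that without any FHF, and it is probably window current. Look instead about two milliseconds after the step, where A-type FHFs produce their resurgent peak. Put one cursor where the FHF2B tail has largely died away and the other before the swelling begins. Take the leak-subtracted maximum between them as a percentage of the transient peak. And please don't zero on the end of the sweep, because you would remove current that had barely started.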